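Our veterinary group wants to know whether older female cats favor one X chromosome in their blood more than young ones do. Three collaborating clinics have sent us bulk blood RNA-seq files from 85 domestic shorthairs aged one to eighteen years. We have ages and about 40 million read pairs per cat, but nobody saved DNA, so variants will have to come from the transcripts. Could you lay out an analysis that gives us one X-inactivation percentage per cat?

Plan on three estimates per cat: one for the X and one for each of the two autosomes closest to it in size. The autosomes decide whether the X estimate can become a percentage of cells.

The reason is that an RNA-seq sample can have unequal alleles on other chromosomes too, even after reference bias is filtered out. Its X may then give a precise, uniform signal that you would wrongly count as skew. Mixed material or chimerism could do this, although the cause has not been established.

Begin by correcting mapping bias and calling SNPs. Retain sites with at least ten reads on each allele, taking only the best-covered one per gene. Their mean reference fraction across cats must lie within 0.40–0.60.

Next, mask pseudoautosomal and escape regions. Using cats with a preliminary X value of at least 0.70, flag megabase windows that average below roughly 0.65. Reduce both thresholds if such cats are scarce.

Convert each remaining reference fraction r into x = max(r, 1 − r). For cats with ten or more SNPs, maximize the likelihood under Normal(x; μ, σ) + Normal(x; 1 − μ, σ), restricting μ to 0.5–1.

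Now put both autosomes through identical calling, SNP filters and fitting. Check that most of your cats land in the usual balanced range of 0.50–0.60, and **remove every cat in which either autosome reaches 0.60**. Plot autosome against autosome, and each against the X. Elevation of all three means the whole sample is affected. A single elevated autosome still disqualifies it, since whatever acts there might act on the X.

For the cats that remain, μ approximates the fraction of sampled blood cells sharing an active X, of unknown parental origin.

Values below 0.60 are barely distinguishable from even use, and the screen cannot catch X-specific artifacts. Highly inbred cats are unsuitable. Finally, almost total skew hides heterozygous sites in RNA, so finding it in your oldest cats would require DNA.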